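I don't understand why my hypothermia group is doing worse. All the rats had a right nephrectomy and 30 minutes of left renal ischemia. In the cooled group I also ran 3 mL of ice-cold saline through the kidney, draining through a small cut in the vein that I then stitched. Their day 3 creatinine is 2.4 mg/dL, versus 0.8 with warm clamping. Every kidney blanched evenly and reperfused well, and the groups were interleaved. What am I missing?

The likeliest culprit is the saline. Thirty minutes of warm clamping is mild and usually recovering by day 3, while a cold saline flush can cause worse, longer-lasting injury. Your cooled group had its blood replaced with an unbuffered, high-chloride fluid containing no impermeant. Cold and ischemia stall the sodium pump, so salt and water probably enter the tubular cells and swell them. Even blanching and good surface reperfusion don't exclude that, or poor medullary reflow.

Three other causes are worth checking:

- The stitch may narrow the vein. Look for congestion or reduced Doppler flow, and use a smaller cut closed transversely with 10-0.
- Hand flushing can generate damaging pressures. Use gravity at about 100 cm.
- The kidney may rewarm during repair, especially harmful if that adds clamp time. Keep it cooled until release and match total ischemia. Hold core temperature at 37 °C in both groups, since accidentally cool controls are protected.

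The saline effect varies between labs, so confirm it. Run three or four rats each with surface cooling alone, cold saline flush, and cold HTK or phosphate-buffered sucrose flush, comparing creatinine on days 1 and 3. If only saline does badly, it's the solution. If both flushes do, suspect pressure or the repair, and test a venotomy without flushing.

If you only need hypothermia, drop the flush altogether. Cool the kidney in a small cup of slush, insulated from the rat, starting as the clamp goes on. If you need the washout, use preservation solution at 4 °C, since making the saline less cold is unlikely to help.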